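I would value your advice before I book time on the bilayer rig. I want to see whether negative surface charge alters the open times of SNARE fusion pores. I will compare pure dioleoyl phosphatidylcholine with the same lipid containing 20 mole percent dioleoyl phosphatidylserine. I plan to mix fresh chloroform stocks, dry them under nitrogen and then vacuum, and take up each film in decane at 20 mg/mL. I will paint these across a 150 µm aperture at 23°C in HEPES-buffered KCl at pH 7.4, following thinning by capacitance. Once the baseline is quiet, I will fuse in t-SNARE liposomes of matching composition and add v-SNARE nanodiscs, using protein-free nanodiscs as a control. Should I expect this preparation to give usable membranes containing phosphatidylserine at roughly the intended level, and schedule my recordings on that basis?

The main way to lose phosphatidylserine before painting would be to leave it behind when you take up the dried film. Charged lipids can dissolve reluctantly in alkanes, particularly with saturated chains or bound divalent ions. Yours has two oleoyl chains and is a minority component, mixed in chloroform with four times as much phosphatidylcholine before drying. That mixture should disperse well in decane at 20 mg/mL, which is an ordinary painting concentration.

Could the lipids separate once the membrane forms? Both melt well below 0°C and have matching chains, so at 23°C they should form a single fluid phase. Calcium can cluster phosphatidylserine, but your buffer contains no added divalent ions. At pH 7.4 the headgroup carries one net negative charge. Potassium chloride will screen part of the resulting surface potential, as any electrolyte would, without removing the lipid. Fresh stocks and drying under nitrogen and vacuum also make oxidation and residual chloroform small concerns.

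A painted bilayer exchanges lipid with the thick annulus around it, so its composition need not equal that of the stock exactly. With these well-mixed lipids, though, I see no reason for a shift large enough to erase the contrast between zero and roughly 20 percent. Your t-SNARE liposomes match the membrane, so fusing them in will not dilute the charge. Retained decane can affect thickness and pore energetics, which matters for comparing absolute open times with solvent-free systems, but it is present in both of your conditions.

A 150 µm aperture is well suited to this mixture. Following capacitance and waiting for a quiet baseline will identify films that fail to thin or that leak, and the protein-free nanodiscs will show whether adding discs alone causes conductance events.

Yes, I would expect usable membranes with approximately the intended phosphatidylserine content, and I am confident enough to schedule on that basis. Whether charge changes the open times remains for the experiment to show. Book the rig and prepare the lipids as you describe.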